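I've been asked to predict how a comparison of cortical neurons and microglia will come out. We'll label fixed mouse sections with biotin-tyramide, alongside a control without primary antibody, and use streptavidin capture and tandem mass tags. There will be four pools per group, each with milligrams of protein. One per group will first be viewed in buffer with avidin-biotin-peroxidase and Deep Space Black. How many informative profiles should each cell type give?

Most people would ask about the brain's own biotinylated proteins, but the no-primary control will reveal those.

I'm more interested in the pools that undergo something apparently ruinous before being measured. It's easy to judge a signal by the state of the whole specimen, when the assay needs only a little piece of it to last. Spiders left for years in 95% ethanol at room temperature can still yield thousands of coding sequences from RNA, probably because drying slows decay and overlapping fragments suffice.

My little piece is biotin, covalently fixed to protein. Avidin will cover it and the sections will look black, but neither means it has gone. If I answered three, I'd be undercounting, and dropping the fourth pool would raise my standard errors by about 15%.

So I expect four. With this stain and hot lysis, abundances resemble those from unstained tissue, probably because avidin denatures, though I can't rule out small shifts in particular proteins. I'll sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, hold it at 99 °C for an hour, and dilute to 2% SDS for capture. Then I'll compare total signals before normalization and check that each stained pool clusters with its group.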